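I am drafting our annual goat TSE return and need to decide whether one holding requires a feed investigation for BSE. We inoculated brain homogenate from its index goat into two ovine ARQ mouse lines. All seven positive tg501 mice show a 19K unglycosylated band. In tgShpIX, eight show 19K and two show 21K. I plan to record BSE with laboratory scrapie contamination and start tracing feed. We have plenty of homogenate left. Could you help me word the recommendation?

Both your lines carry ARQ PrP, yet they need not agree. Even reference goat BSE can give a 21K minority in tgShpIX while staying uniformly 19K in tg501, so contamination is unproven. Scrapie can also give 19K. Write "BSE not excluded", keep precautions in place, and base the final recommendation on host preference.

Compare aliquots of that homogenate in ARQ, ovine VRQ and bovine PrP mice, each with BSE and scrapie references. For each line, multiply the fraction positive by a score for the positives' mean survival: 1.00 below 200 days, then 0.83, 0.67, 0.50 and 0.33 for successive 100-day intervals, and 0.17 from day 600. Omit negatives lost before day 100.

Lower efficiency in VRQ than in both other lines is BSE-like and supports your feed investigation. Blot each positive brain separately, expecting mainly diglycosylated PrPSc in bovine PrP mice if it is BSE. Exclude BSE only if profile and blots both indicate scrapie. Conflict or uniformly poor transmission is inconclusive. The pattern rests on one BSE isolate, so check that your reference reproduces it.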